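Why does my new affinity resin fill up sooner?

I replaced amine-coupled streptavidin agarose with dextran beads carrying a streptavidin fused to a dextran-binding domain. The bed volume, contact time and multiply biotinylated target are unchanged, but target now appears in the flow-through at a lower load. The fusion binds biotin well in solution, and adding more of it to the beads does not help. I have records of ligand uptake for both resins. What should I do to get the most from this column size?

Best answer: This pattern arises when beads run out of room for ligand while the ligand itself works perfectly well. The anchoring domain and linker probably claim extra surface, so saturation can come at around a third of the molar density reached by ordinary coupling. Orientation improves binding per molecule by only about half, leaving you with roughly half the capacity. Offering more fusion cannot help once the surface is full.

Use your uptake records to calculate nmol of tetramer per ml of settled beads, taking the complete fusion's molecular mass for the dextran resin. Then calculate mg/ml as that density × 2 usable sites × efficiency × target kDa ÷ 1,000. Try an efficiency of 0.75 for the fusion and 0.5 for the agarose. Use the resin with the higher answer, which will probably be your old one, and stay at 80% of its capacity.

Those efficiencies are rough guides from little data, and lightly coupled agarose could lose. To settle it, apply excess target to each resin for 30 minutes, deduct the flow-through and washes from what you applied, and compare the eluates too.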